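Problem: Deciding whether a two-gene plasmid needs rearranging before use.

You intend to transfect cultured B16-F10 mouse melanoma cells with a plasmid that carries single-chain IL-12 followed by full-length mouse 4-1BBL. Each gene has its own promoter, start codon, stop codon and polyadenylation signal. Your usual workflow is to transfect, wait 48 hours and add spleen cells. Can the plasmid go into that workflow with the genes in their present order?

Assessment: Gene order causes trouble for this pair when the two proteins share a reading frame. In cultured B16-F10 cells, a frame running from IL-12 through T2A into mouse 4-1BBL gives plenty of secreted cytokine and almost no ligand staining at the surface. T2A is a short peptide that makes one round of translation yield two proteins. Such constructs should be built with the ligand first, and both products should be measured.

Your map describes two complete expression cassettes. The ligand is translated from its own message, beginning at its own start codon. No cytokine signal peptide precedes it during translation, and there is no 2A junction. Those are the two suspected causes of the loss. Neither has been proved, but your plasmid lacks both, so the answer is the same whichever is responsible. Lying farther along the same piece of DNA does not put 4-1BBL in the cytokine's reading frame.

Action: Leave the genes where they are. Transfect and add the spleen cells on your normal schedule, with your normal controls.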